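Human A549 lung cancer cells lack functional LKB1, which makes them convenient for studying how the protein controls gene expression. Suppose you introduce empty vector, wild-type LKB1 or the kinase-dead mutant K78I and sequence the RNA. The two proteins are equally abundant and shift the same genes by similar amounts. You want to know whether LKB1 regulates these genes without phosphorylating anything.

K78I cannot settle this, because it reportedly retains roughly 10% activity. In mouse tumors, it can restore near-normal transcription and anti-PD-1 sensitivity while looking null for growth. Its rescue therefore suggests that little activity is needed. Add the inactive allele D194A, which resembles the knockout transcriptionally in that setting, at matched protein levels. Residual activity may vary, so compare each allele's phospho-SIK with empty vector. If only K78I rescues, and D194A localizes and binds partners normally, infer a low activity requirement. If both rescue, kinase independence is supported.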